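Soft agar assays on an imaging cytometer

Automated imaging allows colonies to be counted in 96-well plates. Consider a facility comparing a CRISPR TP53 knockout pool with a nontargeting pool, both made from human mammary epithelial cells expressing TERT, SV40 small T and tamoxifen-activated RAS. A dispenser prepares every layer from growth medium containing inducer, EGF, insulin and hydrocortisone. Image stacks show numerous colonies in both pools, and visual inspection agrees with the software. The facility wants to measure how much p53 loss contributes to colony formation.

The measurement depends chiefly on what the cells receive during their first days in agar. Uninterrupted EGF, insulin and hydrocortisone can allow p53-intact cells to form real colonies, which the instrument will faithfully count. Delaying these supplements for three days can lower that background while p53-deficient cells still grow out.

Expand the pools in complete medium without inducer, and wash them in medium lacking the three supplements. Flush the dispenser and load it from a separate, unsupplemented reservoir. Cast a 0.6% agar base, add cells in 0.35% agar, and cover with liquid. Each of these must contain inducer and none may contain the supplements, which would diffuse throughout the well.

On day 3, feed with inducer and the usual concentrations of all three supplements. Their equilibrated level is approximately feed concentration × feed volume ÷ total well volume. Thus, 100 µL of feed over 100 µL of agar initially gives half strength, and dispensed volumes must be uniform. Renew complete medium and inducer every two to three days. Image at about three weeks with one size threshold.

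On the pilot plate, test both pools with continuous and delayed supplements, each with and without inducer. Adopt the schedule that leaves induced controls sparse and knockouts abundant. High control counts call for a search for serum or pituitary extract and a longer delay. Empty wells in both pools call for a viability check and a shorter delay. Use an adherent companion plate to verify RAS activation and compare survival without supplements. The delay is unlikely to help if control p53 signaling is defective.

This timing comes from shRNA work in one cell system, so the pilot must establish that it suits knockout pools in small wells. Report any resulting difference as p53-dependent colony formation after transient supplement deprivation, since the counts cannot separate stress tolerance from anchorage independence.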